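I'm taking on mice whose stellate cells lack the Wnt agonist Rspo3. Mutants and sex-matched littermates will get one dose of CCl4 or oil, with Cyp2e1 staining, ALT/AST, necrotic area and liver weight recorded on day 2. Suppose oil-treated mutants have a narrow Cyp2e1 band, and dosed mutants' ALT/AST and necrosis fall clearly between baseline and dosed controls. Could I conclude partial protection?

Sex and background affect CCl4 sensitivity, but matched littermates cover both.

A thin band paired with a claim of intermediate damage makes me pause, because early signs overpromise when later steps fail. In overheated mosquitoes, malaria cysts in the gut often yield no parasites in the salivary glands. Likewise, mice lacking endothelial Wls keep some CCl4-activating Cyp2e1 yet can escape detectable injury.

That mistake requires the marker to substitute for the outcome, and here it doesn't. Necrosis and enzyme release are the damage, measured in this genotype against its own baseline. My conclusion would stand if I threw the Cyp2e1 slides away. I'd run the comparison as planned and report partial protection at this dose on day 2.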